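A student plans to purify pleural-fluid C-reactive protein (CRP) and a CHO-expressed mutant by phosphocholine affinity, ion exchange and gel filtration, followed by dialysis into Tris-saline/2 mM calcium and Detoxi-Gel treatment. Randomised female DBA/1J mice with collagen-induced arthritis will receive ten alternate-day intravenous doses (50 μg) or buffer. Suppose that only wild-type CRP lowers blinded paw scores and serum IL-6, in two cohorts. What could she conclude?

My first thought is endotoxin, since repeated exposure can blunt IL-6 responses, and contamination needn't be equal in proteins from different sources. But both undergo three chromatography steps and Detoxi-Gel. Even a residual 10 EU/mg would deliver only 0.5 EU per injection, roughly 50 pg, far below the microgram-scale doses commonly used to induce tolerance or alter arthritis in mice. An assay of the final stocks would confirm this, but I consider it an unlikely explanation.

What else differs besides the mutation? One protein comes from patients and the other from CHO cells. Human CRP is normally unglycosylated, though, and phosphocholine affinity and gel filtration select folded, assembled protein from either source. A pleural contaminant would have to survive all those steps and act at trace doses. That also seems unlikely, although CHO-expressed wild type would close the gap.

I am less sure that equal doses mean equal exposure. A mutation could speed clearance, directly or through antibodies raised over nearly three weeks of injections. A severalfold difference could make an active protein look ineffective, which bears on why the mutant fails but leaves the wild-type comparison with buffer intact.

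I would conclude that human CRP, on this regimen, reduces clinical arthritis and serum IL-6 in female DBA/1J mice, and that the mutation most likely impairs this protection, provided the two protein groups differ directly. Before crediting a particular binding function, she should compare their circulating levels. The result wouldn't establish that lower IL-6 causes the improvement.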